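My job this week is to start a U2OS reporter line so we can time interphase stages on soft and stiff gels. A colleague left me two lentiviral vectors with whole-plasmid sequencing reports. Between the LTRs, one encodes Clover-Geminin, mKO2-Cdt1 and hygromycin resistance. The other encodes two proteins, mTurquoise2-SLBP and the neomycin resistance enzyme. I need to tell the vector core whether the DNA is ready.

Most people would send both plasmids for packaging as they are. That becomes risky when the SLBP vector also carries H1-Maroon1, as in the original FUCCI-4 set, because stable lentiviral expression of that histone fusion can impair U2OS proliferation. My sequenced vector encodes only the SLBP reporter and its resistance marker, so there is nothing to remove. The three colors I have cover G1, S and G2. I will submit both plasmids unchanged, transduce, select with G418 and hygromycin, and sort cycling cells as usual.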